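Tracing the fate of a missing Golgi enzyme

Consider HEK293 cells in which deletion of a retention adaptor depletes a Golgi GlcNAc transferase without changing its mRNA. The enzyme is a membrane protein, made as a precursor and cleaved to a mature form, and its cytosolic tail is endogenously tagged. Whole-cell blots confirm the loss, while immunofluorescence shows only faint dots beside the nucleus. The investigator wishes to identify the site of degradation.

It is tempting to add bafilomycin A1 overnight and see where the protein collects. However, the drug also impairs Golgi and endosomal acidification, and can preserve a lysosome-bound protein in the Golgi itself. Rescue on a blot is equally ambiguous, since interrupting either transport or digestion saves protein. The first three steps below therefore matter most.

1. Prepare paired wild-type and mutant cultures without bafilomycin. Give one of each pair E64d, leupeptin and pepstatin A for 24 hours before harvest, and leave the other untreated.

2. Isolate their lysosomes. Load with dextran-coated magnetite for 24 hours, followed by a 24-hour chase. Homogenize in detergent-free buffer and apply the postnuclear supernatant to a magnetic column. Test the captured material for Golgi and endoplasmic reticulum markers.

3. Blot for precursor, mature enzyme and fragments, dividing each by a lysosomal membrane marker. Even wild-type lysosomes may hold about a tenth of the mature enzyme, so seek a mutant excess together with fragments. Digestion can also drive mutant signal below wild-type levels. In that case, fragments and a rise with inhibitors can still reveal delivery.

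4. Examine long exposures of untreated lysates, including the region around 15–20 kDa and below, for tagged membrane stubs. Their size depends on the protein.

5. Stain all cultures for the enzyme and a lysosomal marker, using enzyme-null cells to identify spurious dots. Remember that digestion can destroy the epitope.

6. In separate cultures, test whether bafilomycin diminishes the fragments. Interpret this beside images, expressing Golgi and lysosomal intensity each as a fraction of the cell total.

7. Repeat the isolation with the processing protease inhibited to learn whether cleavage is required for delivery.

Blocked Golgi exit is an inference from images, and may differ with cargo, cell line and treatment length. Responses to protease inhibitors also vary, so a negative result cannot exclude lysosomes.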